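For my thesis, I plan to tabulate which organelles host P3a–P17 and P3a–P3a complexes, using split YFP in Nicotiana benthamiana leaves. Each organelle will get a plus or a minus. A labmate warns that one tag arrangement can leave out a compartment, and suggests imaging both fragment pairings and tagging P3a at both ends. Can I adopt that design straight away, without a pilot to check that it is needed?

Yes. With C-terminal tags, P3a–P17 lights up plastids in either pairing, but lights up mitochondria only when P3a carries cYFP. P3a homodimers go to mitochondria with N-terminal tags and associate with the endoplasmic reticulum with C-terminal ones. A single arrangement would therefore put misleading minuses in your table. Give each configuration its own column, and flag any plus found in just one, since it may or may not reflect the untagged proteins. Go ahead with both pairings and both ends, including full-length fluorescent fusions of P3a alone, before ruling any organelle out.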